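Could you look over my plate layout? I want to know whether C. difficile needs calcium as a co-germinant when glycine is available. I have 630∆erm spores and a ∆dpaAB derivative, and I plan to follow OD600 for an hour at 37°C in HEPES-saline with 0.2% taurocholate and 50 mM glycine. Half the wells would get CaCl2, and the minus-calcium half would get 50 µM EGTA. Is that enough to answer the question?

Use your ∆dpaAB spores in ordinary buffer, and label those wells "no added calcium." Although they lack the calcium dipicolinate store, they germinate slowly with taurocholate and glycine. EGTA inhibits this strain background at just 2–10 µM. Because it strips trace calcium from every process that uses it, your planned negative couldn't demonstrate a co-germinant requirement.

Test depletion separately. Find the lowest EGTA dose that largely blocks germination, then compare no addition, EGTA, equimolar CaCl2, and both. If the ordinary wells germinate, conclude only that added calcium and the store are dispensable.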